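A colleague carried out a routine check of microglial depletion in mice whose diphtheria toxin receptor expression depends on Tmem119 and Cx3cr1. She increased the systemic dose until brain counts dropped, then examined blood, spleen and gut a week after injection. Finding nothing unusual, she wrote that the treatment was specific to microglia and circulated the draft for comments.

The claim goes beyond the tissues and time sampled. Both genes are also active in adult lung interstitial macrophages, and roughly one tenth of a microglia-reducing dose is enough to clear them. Her treatment probably removed them before the brain responded.

She should repeat the pilot with organs selected from body-wide expression of the two drivers, lung included. Groups given 0, 50, 150 and 500 ng, plus treated receptor-negative controls, should be sampled on days 1, 3 and 7, with interstitial macrophages counted separately. The earliest harvest matters most, since repopulation can erase the evidence within a week.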